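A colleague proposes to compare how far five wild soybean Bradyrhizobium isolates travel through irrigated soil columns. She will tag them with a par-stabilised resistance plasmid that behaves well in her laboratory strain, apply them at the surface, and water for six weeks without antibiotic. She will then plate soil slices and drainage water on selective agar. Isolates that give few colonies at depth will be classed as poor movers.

The natural first move is to plot resistant colonies against depth. That plot, however, shows only the cells that arrived and still carry the plasmid. Certain wild bean Rhizobium isolates lose the par-stabilised vector pGM01 while a reference strain retains it. Whether her Bradyrhizobium isolates do likewise with this vector needs checking, since a scarcity of colonies at depth could reflect lost markers.

She should grow each isolate by itself without antibiotic for about 20 generations, allowing for the slow growth of this genus. She should then plate on nonselective agar and patch around 100 colonies onto antibiotic. For isolates whose recovery dwindles, she should repeat the patching with colonies recovered nonselectively from sterilised columns given that isolate alone.

Retention near 100% in both tests would justify her depth profiles as they stand. With appreciable loss, each count becomes a floor, and the first alternative to try is a chromosomal marker checked against the unmarked parent. I recommend approving the plan with these tests added, and classing no unstable isolate as a poor mover until it has been counted independently.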